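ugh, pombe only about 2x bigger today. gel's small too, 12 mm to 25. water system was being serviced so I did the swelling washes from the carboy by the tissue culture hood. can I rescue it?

Yes, very likely. Your gel and cells both expanded about 2.1x, so the cells are following the gel and the wash liquid is the main suspect. That carboy may well hold PBS, which keeps these gels at about twofold, and shrinkage from salt is reversible.

Get some ultrapure water from another lab, or use unopened bottled molecular biology water. Move the gel into a large dish with 50 to 100 mL and change it every 20 to 30 minutes, keeping it dark if it's labelled. You should see growth within the first wash or two. Continue until two successive measurements agree, usually after four or five changes. For a fourfold recipe, expect roughly 48 to 54 mm. If your own system is back, flush it and check that it reads 18.2 MΩ·cm first.

While you wait, check the carboy's label or conductivity. PBS reads around 15 mS/cm, whereas stored pure water reads a few µS/cm at most. Once the gel stops growing, remeasure the cells, which should be about 14 to 16 µm wide. Image soon afterwards, with just enough pure water to prevent drying.

If the gel barely moves after three changes of good water, suspect the gel itself, most likely poor sodium acrylate or too much crosslinker. Washing won't fix that, so image it at 2x if that's useful and recast from spare fixed cells with fresh monomer, avoiding acrylate that dissolves cloudy or strongly yellow.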